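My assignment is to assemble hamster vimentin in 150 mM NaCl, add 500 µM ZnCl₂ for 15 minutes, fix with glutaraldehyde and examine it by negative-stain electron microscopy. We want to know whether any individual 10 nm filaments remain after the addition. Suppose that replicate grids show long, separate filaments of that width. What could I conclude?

I'd be looking at whatever stayed on a washed surface, and such steps can favour some forms over others. Vimentin assembled with zinc makes large bundles that appear on unwashed slides yet scarcely register on grids, probably because they are poorly retained. My mixture might well contain bundles that go missing too.

For that loss to mislead me, though, my conclusion would have to rest on an absence, an amount or a proportion. We're asking whether any single filaments remain. Those I could see would still be there, however many bundles had gone into the blotting paper.

I'll fix, stain and measure widths as planned, since electron microscopy is the right tool for single filaments. Given that result, I'd report that individual 10 nm filaments are still present after 15 minutes in zinc.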